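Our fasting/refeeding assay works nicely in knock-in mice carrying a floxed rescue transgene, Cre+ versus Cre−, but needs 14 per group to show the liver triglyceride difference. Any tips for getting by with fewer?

I'd work on reducing the scatter first, because sample size scales with variance. Cutting the standard deviation by a quarter would take you from 14 to about 8 or 9 per group at the same power.

Refeeding is often the biggest source of noise. Start the fast at a fixed clock time in clean cages with non-edible bedding, then stagger food return so that every mouse is killed at the same interval, alternating genotypes. Record intake if housing allows, or weigh stomach contents as a rough check, and set a rule beforehand for mice that don't eat. If intake varies widely, try a fixed ration they will all finish.

Next, check the measurement. Always take the same part of the same lobe, or powder a large frozen piece, and extract 30 to 50 mg in duplicate. Run the cohort together with a pooled liver control. You can test this now on stored tissue: if repeat extractions differ by more than about 10 to 15%, there is precision to gain without using another mouse.

Use sex-matched Cre+ and Cre− littermates within a two-week age range, and include litter or cohort as a block in the analysis. Pre-fast body weight can be a useful covariate, provided genotype doesn't affect it. Liver triglyceride is usually right-skewed, so log transformation often helps too. Try that model on your existing data, use its residual variance for a new power calculation, and fix the plan before the next cohort.

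If you have time-course data, choose the point with the largest difference relative to the scatter. It is also worth checking recombination in stored Cre+ livers, since incomplete excision both shrinks the effect and adds variation. Partial rescue could also narrow the gap if your Cre− controls are homozygous knock-ins, since a transgene that keeps mice healthy can fall short under stress. Yours may rescue fully, but if your cross yields Cre− heterozygous carriers, run some alongside to see whether they would make better controls.

If the calculation still says 14, keep 14. That is reasonable for liver triglyceride, and an underpowered experiment that needs repeating costs more mice.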